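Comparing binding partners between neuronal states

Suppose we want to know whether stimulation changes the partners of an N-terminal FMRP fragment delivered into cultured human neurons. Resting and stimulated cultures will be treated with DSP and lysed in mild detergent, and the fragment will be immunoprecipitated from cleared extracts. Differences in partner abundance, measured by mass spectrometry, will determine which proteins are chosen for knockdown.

The comparison depends on keeping the bait soluble. Conventional DSP doses of 0.5–1 mM can pellet most of it, leaving a possibly unrepresentative remainder that normalization cannot repair. Begin about 100-fold lower, at 10 µM for 30 minutes at room temperature. Test zero and 0.5–100 µM in both states, since a few twofold dilutions from standard can miss the window. Blot pellets and supernatants, and adopt the highest dose that leaves bait and a known partner as soluble as in uncrosslinked cells. Evidence for this range is limited, so check partner recovery against an uncrosslinked IP before ranking candidates.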